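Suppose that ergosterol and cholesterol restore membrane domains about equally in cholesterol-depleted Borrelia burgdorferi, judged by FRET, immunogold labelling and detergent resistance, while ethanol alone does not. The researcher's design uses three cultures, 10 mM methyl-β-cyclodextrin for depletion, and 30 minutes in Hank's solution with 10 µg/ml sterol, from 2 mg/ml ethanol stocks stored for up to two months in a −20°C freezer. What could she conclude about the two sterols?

Ethanol alone does not restore domains, so the recovery depends on added sterol and cannot be explained by the solvent or the 30 minutes in buffer. Agreement among FRET, immunogold labelling and detergent resistance also makes an artefact of any one method unlikely.

Ergosterol's conjugated diene makes it more prone to oxidation than cholesterol, so the age of its stock deserves a thought. However, up to two months in ethanol in a dark freezer at −20°C should cause little loss. Serious degradation would also be expected to make ergosterol perform poorly, whereas it restored domains as well as cholesterol did. Storage could create a false tie only if enough had decayed to cancel a real advantage, which is unlikely under these conditions.

She can conclude that both sterols support membrane domain formation in depleted B. burgdorferi, and that they do so about equally at 10 µg/ml for 30 minutes, within the precision of three cultures. Ergosterol can substitute for cholesterol in this structural role.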